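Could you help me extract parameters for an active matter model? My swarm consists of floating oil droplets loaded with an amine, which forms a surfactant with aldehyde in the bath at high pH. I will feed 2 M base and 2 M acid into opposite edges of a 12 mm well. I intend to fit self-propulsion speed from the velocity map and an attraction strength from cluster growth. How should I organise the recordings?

Record three conditions before fitting anything: the full mixture, droplets without amine, and bath without aldehyde. In at least one emulsion of this type, such feeds sustain two counter-rotating vortices with either precursor absent. Clustering there does need the product. A direct fit could therefore label passive drift as self-propulsion.

Use identical feeds, depth and droplet loading throughout. For example, hold 160 µL, initially at pH 2, feed each side at 90 µL/h, and withdraw 180 µL/h through a perpendicular outlet. Average velocities over 120 s, and repeat each condition to learn its scatter. Keep separate records of flow pattern, speed and the fraction of droplets clustered.

If the vortices survive the omissions, represent them as an imposed flow. The product might still alter their speed, so look for a marked slowing in both omissions. Slowing in only one points to that ingredient. Apply the same test to clustering.

Give the model a reaction-dependent term only for behaviour that both omissions remove or clearly reduce.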